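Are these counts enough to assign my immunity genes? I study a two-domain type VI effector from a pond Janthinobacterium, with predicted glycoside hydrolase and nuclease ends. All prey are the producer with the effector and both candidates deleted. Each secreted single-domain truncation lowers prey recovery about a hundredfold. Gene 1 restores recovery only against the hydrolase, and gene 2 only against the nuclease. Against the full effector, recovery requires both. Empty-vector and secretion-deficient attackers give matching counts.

Yes. Competition against the producer misleads when it resists a delivered domain even without immunity, leaving that domain and its partner invisible. That calls for a susceptible second species and an attacker cleared of other effectors.

Here, both truncations kill your prey, so neither domain is hidden. Each is blocked by a different gene, and the full effector requires both, as expected. Compare log-transformed counts across your replicates, then assign gene 1 to the hydrolase and gene 2 to the nuclease. You need no additional species for this mapping.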